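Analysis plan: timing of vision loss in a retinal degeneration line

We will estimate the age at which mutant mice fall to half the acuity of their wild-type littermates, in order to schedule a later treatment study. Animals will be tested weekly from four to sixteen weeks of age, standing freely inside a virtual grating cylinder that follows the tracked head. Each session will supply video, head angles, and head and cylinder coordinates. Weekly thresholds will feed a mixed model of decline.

Display settings will be settled before enrollment, because analysis cannot undo a disturbance during testing. Following the head as fast as possible makes mice appear agitated and sometimes creates a loop of jerks and shifts. This is known in young C57BL/6J males on one four-monitor apparatus. Its extension to visually impaired mice and its effect on thresholds remain open.

The cylinder's center will therefore follow a moving average of head position, initially over 20 frames. Grating rotation and scored angles will be exempt. Averaging is a working remedy, with no demonstrated advantage over more accurate tracking. It dampens both fast genuine shifts, the probable trigger, and tracking jumps, the alternative.

Using live pilot mice of both genotypes, we will search the logs for jerks that follow one shift and cause another, confirm them on video, and widen the window until they disappear. We will report the approximate maximum spatial frequency error as head-to-center offset divided by screen distance.

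The shortest sufficient window will apply to all ages and genotypes, and only sessions using it will enter the model.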